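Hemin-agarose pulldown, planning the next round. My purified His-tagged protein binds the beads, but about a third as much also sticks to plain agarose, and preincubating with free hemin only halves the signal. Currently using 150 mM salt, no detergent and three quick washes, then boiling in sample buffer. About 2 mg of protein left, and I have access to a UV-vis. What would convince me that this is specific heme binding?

I'd be convinced by a saturable, stoichiometric UV-vis titration that survives removing the His tag and is weakened by mutating a likely heme ligand. Your pulldown is suggestive, but those mild conditions allow plenty of sticking, and His tags can themselves coordinate heme. Since background is a third of your signal, halving the total may actually mean you competed away about three quarters of the heme-dependent binding.

Do the titration first. Remove any imidazole and DTT, and use 5 µM protein at pH 7.5, which takes only 0.15 mg per mL for a 30 kDa protein. Make hemin fresh in 0.1 M NaOH and quantify a dilution using 58.4 per mM per cm at 385 nm. Add 0.5 to 1 µM steps up to three equivalents to both protein and a buffer reference, scanning from 300 to 700 nm once each is stable. Look for a distinct Soret peak, often at 410 to 425 nm, and a difference signal that levels off near a defined ratio. A sharp breakpoint gives stoichiometry but only an upper limit on Kd. Then check that the heme stays with the protein through a desalting column.

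Repeat with the tag cleaved. If it isn't cleavable, an unrelated protein with the same tag is a useful stopgap while you reclone. Afterward, mutate candidate His, Cys or Tyr residues, checking that the mutants still fold.

For the pulldown, use 5 to 10 µg protein with 20 µL of BSA-blocked beads, 300 mM NaCl, 0.1% Triton X-100 and five washes of five minutes. Move the beads to a fresh tube before eluting, because boiling also recovers protein stuck to the plastic. Compete with 0, 10, 30 and 100 µM hemin, spinning out aggregates first. You want blank plain beads and dose-dependent competition.

If the spectra stay ambiguous, try tryptophan quenching with inner filter correction. If binding disappears with the tag, the tag was probably responsible.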